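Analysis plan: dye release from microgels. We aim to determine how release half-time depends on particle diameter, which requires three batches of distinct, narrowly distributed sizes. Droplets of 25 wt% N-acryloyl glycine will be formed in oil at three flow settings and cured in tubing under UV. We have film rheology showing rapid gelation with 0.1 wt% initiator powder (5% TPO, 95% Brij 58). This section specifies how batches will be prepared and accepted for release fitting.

Copying the film recipe is the natural choice, but its surfactant lowers interfacial tension and can cause jetting, blurring the size classes. We will instead screen downward tenfold by photorheology and adopt the lowest powder loading that gels reliably, provisionally 0.001 wt%. To secure the cure, monomer will remain at 25 wt%, with illumination lasting 20 minutes or ten film gel times, whichever is longer. Because the jetting threshold is unknown, batches will enter release fitting only after about 100 diameters show a coefficient of variation below 10% and FTIR confirms conversion.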